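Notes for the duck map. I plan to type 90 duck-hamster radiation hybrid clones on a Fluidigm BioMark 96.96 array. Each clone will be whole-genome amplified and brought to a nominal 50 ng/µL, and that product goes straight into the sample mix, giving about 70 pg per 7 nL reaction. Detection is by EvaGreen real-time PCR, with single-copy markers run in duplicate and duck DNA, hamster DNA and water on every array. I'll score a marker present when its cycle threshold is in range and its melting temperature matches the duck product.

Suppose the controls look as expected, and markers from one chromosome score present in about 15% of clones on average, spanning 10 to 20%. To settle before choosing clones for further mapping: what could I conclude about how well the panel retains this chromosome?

The figure that matters is 70 pg. A hybrid cell holds roughly 6 to 8 pg of DNA, mostly hamster, so each reaction receives only about ten cell equivalents. Would ten copies be enough? Usually, but that assumes every cell carries the fragment and amplification is even. Hybrid clones are often mosaic, whole-genome amplification can underrepresent a locus severalfold, and some of the nominal DNA may be nonspecific product. A fragment carried by a tenth of the cells averages about one copy per chamber, leaving roughly 37% of chambers empty even before amplification bias.

The controls would not reveal this, since 70 pg of pure duck DNA contains about 60 copies of each marker. Duplicates help, but both draw on the same biased product. Dropout pushes retention down for every marker, so the fairly narrow 10 to 20% range is no reassurance either.

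I could therefore conclude only that 15% is a lower bound. True retention could be substantially higher, and false negatives would also look like extra breaks, inflating map distances.

Before choosing clones, I will add a targeted preamplification of about 14 cycles with pooled marker primers, remove leftover primers with exonuclease I, and rerun the array. I will also type several markers by conventional PCR on tens of nanograms of DNA, unamplified where available, to see how many negatives turn positive. Clone selection will use those scores.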